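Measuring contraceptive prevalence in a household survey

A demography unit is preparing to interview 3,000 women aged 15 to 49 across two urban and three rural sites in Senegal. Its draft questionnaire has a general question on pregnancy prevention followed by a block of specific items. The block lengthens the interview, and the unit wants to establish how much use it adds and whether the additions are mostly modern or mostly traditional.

It is natural to suppose that women volunteer whatever they obtain from a clinic and need reminding only of withdrawal and periodic abstinence. A block built on that belief can miss much of the unreported use. Naming modern methods may add anywhere from two to roughly a dozen points to their prevalence, with less to be expected where use is already high. At some sites, even implant and injectable reports can double.

1. Describe and ask about each method not volunteered, long-acting ones included. Do this whether the woman initially named a method or denied using any.

2. Apply one reference period, such as the past month, and store spontaneous and prompted responses in separate fields.

3. Settle the classification in advance. Here, only withdrawal and periodic abstinence are traditional.

4. At each stage, estimate the weighted percentages using modern methods alone (M), traditional methods alone (T), both (C) and neither.

5. Declare the counting rule for the hypothesis, and publish both. Under most-effective-method coding, compare the modern gain, ΔM + ΔC, with ΔT, and expect modern methods to lead. Under any-use coding, compare it with ΔT + ΔC, and expect a closer contest that either may win. State the scale too, since proportional any-use gains tend to favor traditional methods, which start lower.

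6. Confirm that the decline in nonuse equals ΔM + ΔC + ΔT. Tabulate initial against final categories to see who is a newly identified user and who added a method.

7. Inspect each method at each site. Follow up steep implant or injectable increases by comparing interviewers and requesting insertion or injection dates.

These expectations rest on limited evidence, and results from different groups disagree. Prompted answers may also include overreporting, and the gain may depend on the opening question's wording. The unit should therefore check the pattern in a local pilot before cutting any items.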